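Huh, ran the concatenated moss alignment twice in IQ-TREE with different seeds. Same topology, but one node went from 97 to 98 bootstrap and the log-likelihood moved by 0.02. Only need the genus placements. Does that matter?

No, that doesn't matter. IQ-TREE's tree search and bootstrap resampling both use random numbers, so a one-point change in support is ordinary sampling noise, and a log-likelihood difference of 0.02 on the same topology just reflects where the numerical optimization stopped. Both 97 and 98 clear the usual 95 threshold for ultrafast bootstrap.

Your genus placements are the same either way, so use the run with the better (less negative) log-likelihood, report its support values, and note the seed and IQ-TREE version for your methods.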